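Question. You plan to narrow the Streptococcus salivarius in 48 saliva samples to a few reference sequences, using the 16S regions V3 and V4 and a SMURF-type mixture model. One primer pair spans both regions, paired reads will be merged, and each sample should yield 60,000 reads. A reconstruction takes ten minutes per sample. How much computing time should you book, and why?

Model answer. Fitting several measurements together can mean imposing a ratio between them, and any error in that ratio passes into the estimates. When 16S regions are amplified separately, the model assumes equal contributions to each, and may explain a PCR surplus by adding references. That would justify extra runs of each region alone.

However, such an imbalance needs separate counts that can disagree. Here V3 and V4 lie on the same molecule, and every merged read covers both. The model receives one amplicon, so there is no regional surplus to explain. Run the usual single reconstruction per sample, and book 480 minutes, or eight hours.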